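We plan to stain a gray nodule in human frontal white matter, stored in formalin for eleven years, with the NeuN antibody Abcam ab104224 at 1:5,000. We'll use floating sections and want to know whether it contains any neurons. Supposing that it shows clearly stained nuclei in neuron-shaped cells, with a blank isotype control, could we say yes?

You're probing heavily crosslinked material, where covered sites can make a target look rare. Surface labeling similarly underreports the membrane protein mouse TMC1, probably because its attachment points are obstructed.

Masking probably explains why rabbit monoclonal ab177487 works at one year in formalin but can fail from five, although your mouse monoclonal can work at twenty. Labs' experiences conflict, so a blank would need checking with another antibody. Intensity comparisons would be risky too, since NeuN, Iba1 and Nissl can decline as GFAP increases.

However, masking misleads by removing signal, and your conclusion would rest on cells that did stain. Overlooked neurons couldn't change that answer. Run it as planned and, given that result, report that the nodule contains neurons.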